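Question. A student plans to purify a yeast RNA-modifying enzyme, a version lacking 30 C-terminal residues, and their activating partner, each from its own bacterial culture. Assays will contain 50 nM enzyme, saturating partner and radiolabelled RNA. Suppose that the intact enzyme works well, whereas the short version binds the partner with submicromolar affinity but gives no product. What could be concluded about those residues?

Model answer. The design judges a fragment that was prepared away from the rest of its assembly. Parts outside a functional core often stabilise it, so removing them can reduce activity although the core is complete. For example, a peptide trimmed near its binding core can stimulate T cells less well, possibly because it sits less securely on its presenting molecule.

This enzyme's core is made with neither tail nor partner. Its capacity may therefore be underestimated, and a role in assembly mistaken for one in catalysis. The result would show only that the tail is needed for activity after mixing.

Such a truncation can be active when co-expressed with its partner, which probably protects it from aggregation from the outset. Neither binding nor full-length reconstitution excludes this. The student should co-express both versions, isolate the complexes by an N-terminal enzyme tag and gel filtration, and compare rates per enzyme with saturating partner. Continued inactivity in a soluble, unaggregated complex would suggest a real requirement. Activity, absent from a catalytically dead control, would show that catalysis in vitro does not need those residues.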